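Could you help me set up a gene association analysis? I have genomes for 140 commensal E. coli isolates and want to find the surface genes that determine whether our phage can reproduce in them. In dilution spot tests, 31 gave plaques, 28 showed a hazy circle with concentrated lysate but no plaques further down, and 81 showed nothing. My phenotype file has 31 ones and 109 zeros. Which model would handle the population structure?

A mixed model with a kinship matrix is reasonable, but 28 of your zeros are still unknowns. A hazy circle can come from non-productive damage or from replication too weak to make a plaque. Any true hosts among those isolates may carry the very genes you want, and coding them as zeros would weaken the association.

Recode them as missing, then test each in liquid. Add about 0.1 phage per cell to an exponential culture, sample immediately, and shake for 24 hours at 37 °C. Remove the cells and titrate both samples on your propagation strain. Run phage in sterile medium, phage with the propagation strain, and each isolate alone alongside them.

Calculate log10(final titre / starting titre) from at least two independent experiments in duplicate. Assign a one where the rise reproducibly exceeds titration error and any change in sterile medium. Repeat borderline cases, and assign zero where no amplification is detected. Many may stay zero, so do not simply convert all 28 to ones.

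Then fit your model, keeping a column that records which assay identified each host.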